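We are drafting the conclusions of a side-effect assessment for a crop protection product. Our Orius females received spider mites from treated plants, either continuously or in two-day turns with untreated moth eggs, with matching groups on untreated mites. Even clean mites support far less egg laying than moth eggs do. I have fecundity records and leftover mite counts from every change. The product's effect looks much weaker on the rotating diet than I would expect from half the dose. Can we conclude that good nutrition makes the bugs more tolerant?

Work out how many treated mites each group actually ate before saying anything about tolerance. Half the days probably did not deliver half the dose. Females coming off moth eggs can largely wait out two days of poor prey, apparently on reserves, while those confined to mites stay hungry and keep feeding.

For each period, subtract surviving mites from those offered, correct for losses in predator-free dishes, and allow for predator deaths. Divide the rotating group's consumption per mite period by the continuous group's to get r. Relative intake is r × f, where f, the fraction of time on mites, is 0.5. This approximates relative dose if both groups empty their prey equally completely.

An r near 0.3 is plausible, implying about 15% of the continuous dose. That figure has a narrow basis, so let your counts decide. If intake fell that far, avoidance could explain the weaker effect, and claiming tolerance would require comparing similar ingested doses. Keep continuous feeding as your worst case, and compare the rotating group with its own control, since reduced exposure can still harm fecundity.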